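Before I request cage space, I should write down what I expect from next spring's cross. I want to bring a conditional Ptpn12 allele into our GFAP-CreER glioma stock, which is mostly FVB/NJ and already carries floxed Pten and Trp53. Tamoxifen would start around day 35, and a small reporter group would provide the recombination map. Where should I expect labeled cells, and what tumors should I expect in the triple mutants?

The natural first move is to extrapolate from the double mutants, stain some brain for astrocytes and predict more glioma. That could miss the main outcome. One GFAP-CreER line on this background also recombines in rare skin endothelial cells. Its Pten/Trp53 mice have no cutaneous vascular lesions, but losing Ptpn12 as well at this age gives angiosarcoma in nearly all of them. The triple deletion is sufficient in endothelium.

If ours is that line, I should expect labeled astrocytes, a few labeled vessel cells, and angiosarcomas mostly in skin, occasionally in the mediastinum. I can't assume the same of a different GFAP line, so I'll look directly.

My reporter group will get the day-35 regimen, with uninduced and Cre-negative companions. I'll stain brain and several skin sites from each for CD31, locate the vessels, and hunt through them for reporter, verifying hits in confocal stacks.

Even a handful of true positives will count as a possible tumor source. In that case I'll plan regular inspections for dark skin lesions and full necropsies.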